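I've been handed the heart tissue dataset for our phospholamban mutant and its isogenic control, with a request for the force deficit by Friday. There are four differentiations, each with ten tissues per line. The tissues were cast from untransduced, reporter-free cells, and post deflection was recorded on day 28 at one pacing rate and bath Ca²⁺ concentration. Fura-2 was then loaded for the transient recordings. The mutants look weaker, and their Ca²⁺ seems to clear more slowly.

Paired data like these come from filming the posts as a tissue beats and reading the light from an indicator that binds Ca²⁺. That binding would matter for force if a sensor such as GCaMP had been expressed throughout culture. Prolonged buffering can ease a mutant's stress while weakening its control, and I would then need sensor-free tissues to size the deficit.

These tissues grew without an indicator, and the dye went in after force was recorded. It cannot have changed those forces, so the ordinary comparison is right.

I'll convert deflection to force using the post stiffness and report 1 − (mean mutant force / mean control force). For the confidence interval, I'll model log force by genotype while accounting for differentiation. The figure will show absolute forces for every tissue, grouped by batch.

From the Fura-2 ratios, I'll extract amplitude, decay constant and time to 80% decay, and state the loading conditions because the dye buffers Ca²⁺ during recording. Everything I need for Friday is already here.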